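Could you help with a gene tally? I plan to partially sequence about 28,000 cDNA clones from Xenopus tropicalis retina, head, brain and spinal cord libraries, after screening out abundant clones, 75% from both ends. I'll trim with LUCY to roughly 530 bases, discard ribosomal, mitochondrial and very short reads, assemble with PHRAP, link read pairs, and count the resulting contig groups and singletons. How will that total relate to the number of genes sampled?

PHRAP was built for genomic shotgun reads, which are scattered fairly evenly and deeply over one continuous sequence. Your reads come from clone ends, and many genes will be represented by only a few clones, especially after you remove the abundant ones.

The main risk is therefore that one gene turns up as several unconnected pieces. Neural mRNAs often run to several kilobases, while two reads cover only about 1,060 bases. Incomplete reverse transcription puts 5′ reads at different positions. Pairing rescues clones that share a 3′ end, but a quarter of your clones have no mate, and trimming will break further pairs. Alternative polyadenylation and internal priming at A-rich stretches also give different 3′ ends, so even fully paired clones from one gene may never overlap. Splice variants and allelic differences can split reads that do overlap. It would take only one gene in five splitting in two to inflate the tally by 20%, and your design could easily exceed that.

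The opposing risk is that paralogues collapse together or chimeric clones link unrelated genes. To cancel the inflation, these false joins would have to be about as common as the splits. That is unlikely, because X. tropicalis is diploid, most of its paralogues are readily distinguished, particularly in their untranslated regions, and chimeras are usually a small minority.

Expect your total to overstate the genes sampled substantially, as a rough estimate by tens of percent and possibly approaching twofold, with singletons contributing heavily. Report it as a count of assembled transcript groups. For a gene tally, align the groups to the X. tropicalis genome and merge those belonging to one locus, allowing for unannotated 3′ extensions. The number of groups per gene at well-annotated loci will give you an approximate correction for the remainder.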